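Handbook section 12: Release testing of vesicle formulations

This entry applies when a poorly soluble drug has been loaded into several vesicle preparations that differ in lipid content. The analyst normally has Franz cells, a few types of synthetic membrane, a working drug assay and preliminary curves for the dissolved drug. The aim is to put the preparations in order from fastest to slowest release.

Receptor readings arise from drug leaving vesicles and then crossing a membrane. Vesicles may associate with that membrane, so materials that pass dissolved drug equally fast can rank preparations differently.

1. Run every preparation on every candidate membrane, especially the most lipid-rich, because lean preparations can hide interference.
2. Compare rates, lags and drug extracted from the used membranes, because slow release alone is ambiguous.
3. Reject any material combining slower release, longer lag and greater retention, however large its solution-to-vesicle gap, because the membrane itself may create that gap.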